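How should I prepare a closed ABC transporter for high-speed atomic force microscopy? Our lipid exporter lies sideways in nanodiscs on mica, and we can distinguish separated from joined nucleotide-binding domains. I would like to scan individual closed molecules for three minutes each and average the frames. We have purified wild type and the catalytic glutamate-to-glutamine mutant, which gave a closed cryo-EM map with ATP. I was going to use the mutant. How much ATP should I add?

Use 5 mM Mg-ATP, but time the closures before averaging anything. Your map shows that closed molecules were common at freezing, which says little about how long each stayed closed. The mutant can open without hydrolysis by simply reversing closure. Depending on the transporter, it may hold for tens of minutes or no longer than wild type, so your average could blend two shapes.

Prepare the mutant, wild type with 1 mM orthovanadate, and untreated wild type, all with ATP and saturating substrate. Vanadate needs active enzyme because it traps ADP after hydrolysis. It also leaves some transporters mostly open.

Keep the ligands in the imaging chamber and survey fresh areas until the closed fraction levels off. Record that fraction, then follow individual molecules at the same gentle tip force. Estimate the lifetime τ as total observed closed time divided by the number of openings.

Choose a well-populated closed preparation that clearly outlasts untreated wild type. The fraction surviving your scan is exp(−180/τ), with τ in seconds, so keeping half requires about 260 seconds. If neither qualifies, average only within closed stretches.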